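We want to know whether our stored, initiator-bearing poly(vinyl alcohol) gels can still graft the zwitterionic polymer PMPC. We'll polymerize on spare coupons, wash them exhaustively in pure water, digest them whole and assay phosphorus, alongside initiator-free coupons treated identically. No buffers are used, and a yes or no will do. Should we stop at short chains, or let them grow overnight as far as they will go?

Stray phosphate is the obvious worry, but without buffers you aren't adding any.

Your second option drives a growth step to its limit, and processes pushed that far often trade quality for quantity. Overgrown PMPC is an example. A micrometre layer wets perfectly, yet can roughen a gel and provoke more fibrosis than no coating, probably through that roughness. Implants are therefore better held to about ten units with sacrificial initiator.

Your coupons may well roughen too. But you will digest them whole, and a lumpy layer yields its phosphorus just as a smooth one does. Texture cannot turn your yes into a no.

So take the overnight run, since more polymer makes detection easier. Sparge with argon for at least 30 minutes, polymerize without free initiator, and wash and digest as planned. Phosphorus clearly above the initiator-free coupons means that the stored gels still graft.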